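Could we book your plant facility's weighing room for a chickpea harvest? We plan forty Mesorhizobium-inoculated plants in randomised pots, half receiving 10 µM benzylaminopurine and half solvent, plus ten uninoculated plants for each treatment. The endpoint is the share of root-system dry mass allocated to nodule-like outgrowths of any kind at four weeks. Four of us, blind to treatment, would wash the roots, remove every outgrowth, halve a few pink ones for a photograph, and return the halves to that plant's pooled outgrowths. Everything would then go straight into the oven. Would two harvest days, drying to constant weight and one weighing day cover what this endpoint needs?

Sixty plants shared among four people over two days comes to seven or eight plants per person per day, or roughly an hour each. For four-week chickpea, whose nodules are generally large enough to pick by hand, that is a reasonable allowance for washing and stripping the roots.

Picking and weighing is ordinarily a measure of investment in symbiosis, and it works because the swellings on an inoculated root are nearly all infected nodules. Is that still true under benzylaminopurine? Possibly not, since cytokinin can induce uninfected pseudonodules on legumes. That would undermine a claim about nitrogen-fixing tissue, but your endpoint includes outgrowths of any kind. A pseudonodule belongs in the numerator, so sectioning or testing for bacteria would not change the value. The uninoculated plants will also show whether outgrowths form without added rhizobia.

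Could the photograph cost you material? It would if the cut nodules were fixed or discarded, but the halves return to their own plant's pool. Water lost while they sit out is irrelevant to dry mass, and the trace left on the blade should be negligible.

What about bias in deciding what to remove? Cytokinin may shorten or thicken roots, making some boundaries a matter of judgement, but the pickers are blind to treatment and need not classify what they pick. Any change in root growth also alters the denominator, which is properly part of an allocation measure. Drying the outgrowths and remaining roots separately for each plant, as the ratio implies, supplies both terms.

That leaves timing. One day's extra growth should add little variation across randomised pots harvested blind, and immediate drying limits respiratory loss. Nothing the endpoint requires is destroyed in the oven. There will be at most 120 final weighings, which at two or three minutes each take four to six hours.

Two harvest days, drying to constant weight and one weighing day cover what you need, so make the booking as proposed.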